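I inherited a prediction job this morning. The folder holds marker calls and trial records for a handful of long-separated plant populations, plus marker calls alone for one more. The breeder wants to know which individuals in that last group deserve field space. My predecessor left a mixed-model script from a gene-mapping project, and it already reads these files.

That script fits population labels and principal components as fixed effects. Mapping needs such correction, but do I? My candidates' population contributes no phenotypes. Labels would absorb between-population contrasts that could help estimate allele effects, so I should expect a somewhat worse ranking even inside the new group. Component slopes escape shrinkage, and if my candidates vary along an axis that barely varies in training, the order could be badly scrambled.

So I'll remove design effects, keep the genetic differences between populations, and run GBLUP with just an intercept: y = μ + u + e, where Var(u) = Gσ² and G holds everyone's genomic relationships. Then I'll sort on predicted u.

Reports disagree about the penalty, so I need to test it here. Random folds would probably show a misleading tie. I'll drop one whole population at a time, score each specification's correlation within it, and look at both average and worst losses. Only consistent gains will change my default. I'll also warn the breeder if few links to training survive removing the leading components from G.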